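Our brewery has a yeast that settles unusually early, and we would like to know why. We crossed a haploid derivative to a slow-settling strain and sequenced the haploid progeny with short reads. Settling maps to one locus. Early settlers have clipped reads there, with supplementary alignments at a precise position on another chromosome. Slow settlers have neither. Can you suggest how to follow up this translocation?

First establish whether the second chromosome has changed at all. Your strain may have extra DNA that the reference strain lacks. An aligner can park reads from that DNA on a little stretch of similar sequence elsewhere, producing a precise edge that is inherited with settling. In principle this can cross chromosomes, although evidence on how often is lacking, so test it directly.

Collect all the clipping positions and check whether they share a repeat. Then span each one with its own long-range PCR, using early and slow haploids, primers in unambiguous flanking DNA, and conditions that permit much larger products than predicted. Sequence the amplicons end to end. If early settlers match the reference across a position, it is probably undisturbed. A failed reaction alone settles nothing.

Take whichever new allele emerges, fix its errors with the short reads, and substitute it into the reference. Now align the progeny afresh and examine both chromosomes. If one local addition clears the clipping on both, no translocation is needed to explain it. If clipping remains, recheck your assembly and consider another variant, including a true exchange.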